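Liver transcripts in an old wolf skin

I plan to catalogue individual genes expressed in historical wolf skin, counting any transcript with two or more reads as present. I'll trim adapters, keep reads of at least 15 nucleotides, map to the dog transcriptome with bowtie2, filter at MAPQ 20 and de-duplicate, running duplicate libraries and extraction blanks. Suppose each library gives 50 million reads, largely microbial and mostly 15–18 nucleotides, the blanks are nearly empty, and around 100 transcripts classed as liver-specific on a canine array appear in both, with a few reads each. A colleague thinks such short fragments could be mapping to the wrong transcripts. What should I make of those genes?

The telling detail is that most of your reads are both microbial and only 15–18 nucleotides long. There are about a billion possible 15-mers, and the dog transcriptome offers very roughly 100 million positions, counting both strands. A random 15-mer therefore has something like a one in ten chance of matching perfectly somewhere. At 18 nucleotides, that falls to roughly one in a thousand. With 50 million reads, you could get hundreds of thousands of chance alignments or more. Even after de-duplication, that could put a few reads on a large share of all transcripts, so a two-read threshold is easily passed.

Your safeguards do little against this. MAPQ reflects how much better one alignment is than the alternatives in the reference, so a microbial fragment with a single perfect dog match can score well. Nearly empty blanks argue against reagent contamination, but these microbes came with the skin. Duplicate libraries sample the same microbial population and should reproduce many of the same false matches.

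Your colleague is right to doubt the assignments. Those 100 genes are most likely mapping background and should not be reported as expressed in skin. A few could be real, since tissue specificity on an array is not absolute, but these counts cannot distinguish them. The same problem affects every other low-count entry in your catalogue.

Repeat the analysis with a minimum length of about 25–30 nucleotides, mapping competitively against the dog genome and microbial references. Run length-matched microbial or shuffled reads through the pipeline to estimate the false-hit rate and set your threshold. Require several distinct fragments spread along each transcript, on the expected strand. Abundant skin transcripts such as keratins should persist if enough longer RNA survives, while I would expect most of the liver list to disappear.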